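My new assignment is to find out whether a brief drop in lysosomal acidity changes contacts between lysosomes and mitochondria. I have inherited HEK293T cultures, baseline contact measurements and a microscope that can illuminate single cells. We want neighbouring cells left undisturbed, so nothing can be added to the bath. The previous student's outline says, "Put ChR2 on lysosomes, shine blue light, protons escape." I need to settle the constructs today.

I should use lysosome-targeted NpHR3.0 and drive this chloride pump with 594 nm light. The outline trusts ChR2's proton conductance, but my cells have functioning V-ATPase, and under that condition ChR2 lowers luminal pH. Getting a rise from it would require a pump blocker, which I cannot add.

I will cotransfect lysosomal pHluorin and sample it with minimal 488 nm excitation. Before scoring any contacts, I want one to three minutes of steady brightening, with no change in equally illuminated cells lacking the opsin. Support for this approach is still slim, so that check comes first.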